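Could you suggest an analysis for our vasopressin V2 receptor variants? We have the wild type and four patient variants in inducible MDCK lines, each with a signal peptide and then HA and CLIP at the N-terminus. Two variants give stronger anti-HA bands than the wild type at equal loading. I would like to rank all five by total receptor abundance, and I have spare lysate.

Rank them using a CLIP-reactive anti-SNAP antiserum. On such constructs, anti-HA can overlook mature, N-glycosylated receptor even on denaturing blots, so a poorly maturing variant could merely look more abundant.

Induce each line with and without about 6 µM tunicamycin. On the anti-SNAP/CLIP blot, identify the mature band by its replacement with a faster one, disregarding bands shared with parental MDCK cells. Add the background-subtracted mature and immature signals, then divide by your loading control.

This failure is documented for only one construct, so compare both antibodies on your spare lysate.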